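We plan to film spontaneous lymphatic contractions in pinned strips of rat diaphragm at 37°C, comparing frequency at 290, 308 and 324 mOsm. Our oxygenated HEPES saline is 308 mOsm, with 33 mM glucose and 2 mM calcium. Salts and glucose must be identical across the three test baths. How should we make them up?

You'll need to swap some glucose for a filler, at tens of millimolar. Anything that abundant can turn a feeble side effect into a large one. Iodixanol, added to collagen purely for optical clarity, stops it gelling if mixed in beforehand.

Your filler's dose will rise with osmolarity, so any slowing it causes will pass for an osmotic response. Avoid sorbitol: even at constant osmolarity, substituting 16.5 mM slows these vessels by about a fifth within 10 minutes, and 33 mM by about half.

High glucose can suppress lymphatics too, so first compare your levels with about 5 mM. If they pass, use 16.5 mM glucose plus 1, 16.5 or 33 mM mannitol, and verify the middle bath against glucose-only controls. Mannitol preserves frequency reliably for only about 20 minutes, so equilibrate in non-suppressive glucose-only saline. Then record 5 minutes in the middle bath and up to 15 in one test bath per strip.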